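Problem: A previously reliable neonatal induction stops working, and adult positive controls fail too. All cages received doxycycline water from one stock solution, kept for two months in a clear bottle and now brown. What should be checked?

The doxycycline stock has almost certainly degraded. It breaks down and browns with light and age, and failure in adults also points to the shared solution. Discard it.

1. Make fresh drinking water from powder, typically 2 mg/mL with 1 to 5% sucrose, in amber or foil-wrapped bottles changed every two to three days. Freeze any stock in dark aliquots at −20°C.
2. Confirm induction in an adult control after three to five days, or overnight in responsive cells at 1 µg/mL.
3. If that fails, try a new powder lot, then check the dilution, water intake and genotypes.

Treat the affected cohorts as unreliably induced, and repeat with new litters if the neonatal window has passed. Have the exposed animals checked for dehydration and weight loss, since they may have avoided the water.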